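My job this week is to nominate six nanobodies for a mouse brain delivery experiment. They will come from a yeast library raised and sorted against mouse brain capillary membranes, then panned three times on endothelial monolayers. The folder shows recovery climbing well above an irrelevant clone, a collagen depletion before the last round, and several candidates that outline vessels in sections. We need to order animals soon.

A shortlist drawn from these data could send basement membrane binders into mice as supposed receptor shuttles. Capillary preparations can carry matrix, and monolayers deposit it, so matrix binding could explain both the enrichment and the staining. One late collagen step would probably miss most such clones.

I will return to the sorted pool and prepare matrix from our endothelial cells, decellularized without enzymes. In every round, including the first, I will rock the yeast on that matrix for two hours at 4°C, then transfer the unbound yeast and two washes to live cells for two more hours. After washing, I will count yeast from both surfaces and regrow only those from the cells.

For each surface, I will divide yeast recovered by yeast applied. Cell recovery must clearly exceed both matrix recovery and the irrelevant control. My nominees must individually prefer cells and, as soluble proteins, bind live cells and vessels.

The evidence for subtraction comes from outside nanobodies, so I will check our pool's matrix binding first. The animal order should wait.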